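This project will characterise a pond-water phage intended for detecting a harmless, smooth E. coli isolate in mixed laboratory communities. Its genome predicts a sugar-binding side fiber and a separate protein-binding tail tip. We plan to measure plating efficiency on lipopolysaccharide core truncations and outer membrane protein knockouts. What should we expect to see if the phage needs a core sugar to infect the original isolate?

We will add a core side-branch deletion that preserves O-antigen, if this isolate's core allows one. Should the phage need that branch, we expect this mutant to resist, although the truncations may still plaque.

Truncations remove O-antigen along with core sugars. For Gifsy-1 on Salmonella Typhimurium, that opens a protein route which bypasses a sugar essential on smooth cells. Whether our phage behaves similarly is unknown, and the following steps will check.

1. We will identify the core type before choosing a branch gene, since Typhimurium's waaB approach may not transfer. We will make the deletion in the smooth isolate, check for retained O-antigen on a silver-stained gel, and complement it. This cannot test main-chain sugars.

2. We will delete O-antigen synthesis genes to make a complete-core rough reference for the truncations.

3. We will remove each candidate protein from both smooth and rough backgrounds. Plating efficiency will be the titre on each mutant divided by that on its parent.

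4. We will measure adsorption regardless of plaquing. We will combine 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C, spin for 2 minutes at 12,000 rpm and 4°C, and titre the supernatant. The adsorbed fraction is one minus that titre divided by a cell-free control's titre. A partial defect will show a contribution without proving a strict requirement.

Resistance of the rough reference will direct us to O-antigen. If all strains plaque but truncations bind poorly, we will test other core sugars by lipopolysaccharide competition on smooth cells. If plaquing and binding are normal throughout, we will pursue the wild-type protein knockouts and leave main-chain dependence open. If the smooth branch mutant resists until complemented, we will report that sugar as required, whatever the truncations show.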